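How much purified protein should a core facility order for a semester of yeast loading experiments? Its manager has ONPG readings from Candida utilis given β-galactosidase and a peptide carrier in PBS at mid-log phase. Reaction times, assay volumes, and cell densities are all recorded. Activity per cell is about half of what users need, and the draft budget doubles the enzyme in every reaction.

Yellow product accumulates in proportion to enzyme and time, while the amount of cell material scales with volume and density. Normalized activity is therefore A = OD420/(minutes × assay volume in mL × OD600).

As a rough model, write A = kDf + S, where D is dose, f is the fraction internalized, k converts enzyme amount to signal, and S is surface activity. Minimize S before lysis with 1% trypsin in PBS for five minutes at 37°C, followed by washing, and check against enzyme without carrier. The required dose is then target activity divided by kf, so the budget depends on first raising f.

Removing the wall looks like the way to do that, yet with Xfect peptide, f is similar in spheroplasts and whole cells. Buffer moves it most, and growth phase also matters. Load intact, YPD-grown cells harvested below OD600 1 in 10 mM MES, pH 6.0, omitting salt. Roughly doubled activity is plausible and could close the gap. Strains may differ, so remeasure A, check k with free enzyme in each buffer, and then order.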